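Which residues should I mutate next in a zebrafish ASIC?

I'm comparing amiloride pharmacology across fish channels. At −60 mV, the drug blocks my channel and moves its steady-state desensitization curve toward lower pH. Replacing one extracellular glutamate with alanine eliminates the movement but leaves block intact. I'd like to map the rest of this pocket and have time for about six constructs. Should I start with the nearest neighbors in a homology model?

First overlay the mutant and wild-type curves without drug. If the mutation itself moves the midpoint substantially, it may have disrupted desensitization, and you could spend six constructs mapping a pocket that doesn't cause the shift.

Then try voltage on wild type. In ASIC3, amiloride's shift almost disappears at positive potentials, where pore block weakens. Your fish channel needs its own test.

At both −60 and +50 mV, start from pH 8, condition for 20 seconds with or without drug, and test without drug at pH 6, adjusting these values for your channel. Confirm that longer conditioning changes nothing. Keep calcium and internal solutions identical, interleave controls, and space points 0.05–0.1 units apart near the midpoint. Fit 1/[1 + 10^(n(pH50 − pH))] with a free slope and compare the drug-induced shifts.

Measure block and decay separately, since slowed decay can persist after the shift has gone. If the shift fades with block, try an outer-pore mutant with normal baseline gating. Losing the shift there would support a pore contribution, without excluding other sites.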